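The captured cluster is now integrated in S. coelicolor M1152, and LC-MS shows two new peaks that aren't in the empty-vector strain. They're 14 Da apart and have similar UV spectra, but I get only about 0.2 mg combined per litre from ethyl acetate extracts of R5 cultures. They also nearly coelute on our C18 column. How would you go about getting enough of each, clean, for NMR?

I'd spend two weeks improving the titre, then scale up. Aim for 1 to 2 mg of each, or about 0.5 mg with a cryoprobe. At your current yield, allowing for losses, the larger target means 20 to 40 litres.

- Check recovery first. Extract the mycelium with methanol, and the broth at pH 3 and 7, since ethyl acetate may be leaving product behind.
- Compare R5, R5A, SFM agar and a soy flour broth at days 4, 7 and 10, using several exconjugants. Try 3% HP20 or XAD-16 resin, which can limit degradation and simplifies harvesting.
- If titres stay low, overexpress a cluster activator from ermE*p or delete a repressor.
- Scale up in multiple baffled flasks, one fifth full, then clean the extract by C18 flash and Sephadex LH-20 in methanol.
- Screen phenyl-hexyl and PFP columns with both methanol and acetonitrile. The pair probably differ by a methyl or methylene, so changing selectivity is your best chance. Run small, isocratic injections on a 10 mm column and reinject the overlap.

Confirm the formulas by accurate mass, and test stability before committing the whole batch. Use a 1.7 mm or Shigemi tube to suit your probe. If one compound stays scarce, solve the major one fully and assign the other by comparing HSQC, HMBC and MS/MS data.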